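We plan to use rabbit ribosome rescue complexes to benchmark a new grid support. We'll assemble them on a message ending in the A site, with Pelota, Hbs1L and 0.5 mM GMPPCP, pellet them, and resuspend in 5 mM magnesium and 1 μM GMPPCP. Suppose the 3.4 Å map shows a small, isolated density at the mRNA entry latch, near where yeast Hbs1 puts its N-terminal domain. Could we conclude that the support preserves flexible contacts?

Your design leaves a binding surface without its usual partner, and exposes it to a concentrated small molecule resembling that partner. A substitute can settle in such a place, and a later dilution doesn't guarantee that it leaves.

Here the short message vacates a channel lined with basic residues and stacking surfaces, and GMPPCP offers phosphates and a base. If you named the density from the yeast structure, you could be crediting your support with preserving a protein contact that isn't there.

The evidence is thin, but assembly nucleotide may remain at an empty latch despite pelleting and a nominal 500-fold dilution, so test it first. Compare the density with a nucleotide elsewhere in the map. GMPPCP is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. If the size matches GMPPCP, fit it, looking for a flat, stacked base and phosphates near basic residues or magnesium. Should that hold, report density consistent with GMPPCP, probably from reconstitution at 0.5 mM, and leave it out of your case for the support.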